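When the portion we observe changes between measurements, we easily misread what happened to the whole.

In young minipigs, labelled brain sites near the outer edge of a skull opening can seem to vanish months later. The growing skull has remodelled and covered them, so the window frames different tissue.

In ancient dental plaque, a gum bacterium can seem to lack virulence genes that it carries today. Older samples more often contain a sister species, mistaken for it, and a change of subject passes for evolution. Both comparisons quietly swap the thing observed.

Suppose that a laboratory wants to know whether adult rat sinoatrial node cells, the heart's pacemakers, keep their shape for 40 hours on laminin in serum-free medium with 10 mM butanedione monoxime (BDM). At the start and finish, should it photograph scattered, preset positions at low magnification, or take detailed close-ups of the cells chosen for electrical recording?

Choosing recordable cells lets the window move, here toward the hardiest survivors. The substitution would conceal a change instead of inventing one.

Mouse node cells in BDM can shorten and round up by 40 hours as untreated cells do, leaving a few photogenic exceptions, whereas 20 µM (S)-nitro-blebbistatin preserves length and spindle shape. Laboratories report mixed results, and in rats this is only a suspicion. Take the preset fields, then. Divide each isolation among both drugs and plain medium, treating the mouse dose as provisional. Measure lengths, and count spindles as a share of all cells, including round ones.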